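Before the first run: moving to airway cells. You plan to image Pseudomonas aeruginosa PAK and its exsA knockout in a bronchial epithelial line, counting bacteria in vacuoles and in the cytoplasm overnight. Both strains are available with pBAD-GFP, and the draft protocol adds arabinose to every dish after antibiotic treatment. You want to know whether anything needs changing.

Problem: Shared induction may shrink the apparent difference between your strains.

Background: In PAO1, arabinose together with pBAD-GFP reduces type III secretion in broth. In corneal cells, fewer of those bacteria show cytoplasmic spread than with a secretion-promoter GFP reporter, although host killing is similar.

Prevention: Label PAK with the reporter, which shows only bacteria expressing the secretion system. The knockout cannot activate it and can retain pBAD-GFP.

Check before sharing a label: Grow plasmid-free, reporter and pBAD-GFP PAK, each with and without arabinose, for 5 hours at 37°C. Use tryptic soy broth with 100 mM monosodium glutamate, 1% glycerol and 2 mM EGTA. Run supernatant proteins on a gel, loading by culture density. In matching bronchial infections, score spread with a single GFP-independent stain that tells internal from external bacteria. Both secretion and spread must be intact after induction. Apply the same test to a reduced dose or a replacement construct.

Action: Start with reporter-labeled PAK, limit your conclusions to its expressing population, and add arabinose only to the knockout dishes.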